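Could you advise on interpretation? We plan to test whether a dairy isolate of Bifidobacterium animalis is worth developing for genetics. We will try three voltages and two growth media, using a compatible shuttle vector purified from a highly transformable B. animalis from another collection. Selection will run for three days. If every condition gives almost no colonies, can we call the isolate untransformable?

All six conditions share one input, which is DNA already modified by a different strain. Cells screen incoming DNA by rules that can change from one strain to the next. Modifications made under other rules may miss the sites that need covering, and probably create new sites for attack.

In your design, the donor's methylation meets the isolate's restriction enzymes at every voltage and in both media. If they clash, all the counts will fall together. That would look like consistent evidence against the isolate, when you would have shown only that this preparation works poorly.

Methylation from a member of the same species can lower transformation below that of unmethylated DNA, so don't treat it as a head start. I can't tell whether your pair behaves this way. Because the donor is neither derived from the isolate nor known to match it, run the screen with 0.5–1.5 µg of vector from dam⁻ dcm⁻ E. coli. To assess the donor, give one batch of the isolate equal amounts from each source, in triplicate, with a no-DNA control. Keep the donor only if it wins.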